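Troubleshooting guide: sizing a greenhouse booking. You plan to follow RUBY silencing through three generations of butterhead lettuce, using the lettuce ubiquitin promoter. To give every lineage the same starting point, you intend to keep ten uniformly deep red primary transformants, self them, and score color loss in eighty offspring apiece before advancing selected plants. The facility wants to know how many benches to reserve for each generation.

The weak point is the assumption of eighty offspring. Such founders give about 0–50 selfed seeds each, conceivably owing to the burden of pigment synthesis. Vigor and yellow pollen offer no reassurance, and whole lineages can end here.

To prevent this, enlarge the first booking to hold patchy transformants, green controls and staggered wild-type sowings. Patchy founders seed more often and can still have uniformly red progeny.

Deep red founders work as seed parents, so rub wild-type pollen onto their stigmas, tag the heads, and gather seed after about two weeks. The harvest could still be small. Track crossed and selfed families separately when scoring silencing.

To size the second booking, tag roughly ten selfed and ten crossed heads on each of several red and green plants as flowering begins. Count filled seed two to three weeks later, then multiply seed per head by available heads and expected germination.

Some fully red offspring survive and self, so measure that generation afresh for the third booking. Reserve the founder benches now, and confirm each later booking from its parents' seed counts.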